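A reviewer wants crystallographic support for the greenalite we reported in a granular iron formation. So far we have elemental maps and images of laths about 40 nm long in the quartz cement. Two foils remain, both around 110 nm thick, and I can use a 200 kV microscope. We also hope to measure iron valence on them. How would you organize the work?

Measure valence first with a defocused probe, because getting convincing diffraction involves permanently beam-damaging the cement. Complete your imaging and quartz calibration then too.

Quartz amorphizes more quickly than greenalite, and you want it to. While crystalline, it swamps the laths and rediffracts their beams, creating misleading spots that remain after you discount its own.

Try a dispensable lath first, since this behaviour has been observed without dose limits being measured. Take a pattern, then irradiate the lath and all the cement your aperture selects. Use normal viewing intensity, raising it gently if nothing happens, but avoid a focused probe. Stop when the quartz reflections have become a diffuse band around 4 Å. At unchanged tilt, the lath's reflections should be exactly where they started.

Now orient it edge-on and record, irradiating again if quartz spots return. Give the reviewer both the 7.2 Å basal reflections and the roughly 23 Å superlattice from several laths, because related silicates share the first. Set the camera length and beamstop to resolve spots 0.43 nm⁻¹ apart.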